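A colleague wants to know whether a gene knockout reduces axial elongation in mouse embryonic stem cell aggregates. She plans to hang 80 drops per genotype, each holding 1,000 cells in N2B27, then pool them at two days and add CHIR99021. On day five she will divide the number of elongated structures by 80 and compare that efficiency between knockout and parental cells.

The denominator is the main weakness. Eighty drops would supply eighty aggregates in serum and LIF, but in N2B27 each drop produces several, of differing sizes. Her ratio would therefore not be the fraction that elongates. Dividing by the true count repairs only part of this, because size also affects shape: large aggregates become disorganised or sprout several outgrowths. If the two lines divide themselves up differently, that could pass for an elongation defect.

I recommend non-adherent, round-bottomed 96-well plates, where each well yields one aggregate that can be followed to the end. They have not been shown to beat drops with everything else held equal, and she should measure diameters at 48 hours before describing the genotypes as matched for size. They remain her best bet.

She should seed both lines at about 300 counted cells per well, adjusting within 200–800 if needed, give CHIR99021 between 48 and 72 hours, and report elongated aggregates as a fraction of all those scored.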